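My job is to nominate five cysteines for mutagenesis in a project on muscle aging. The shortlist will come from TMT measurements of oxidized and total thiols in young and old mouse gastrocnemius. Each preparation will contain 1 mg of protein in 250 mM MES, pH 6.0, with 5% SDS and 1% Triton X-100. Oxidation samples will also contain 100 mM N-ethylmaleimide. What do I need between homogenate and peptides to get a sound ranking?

The useful detail is the MES and detergent buffer, because muscle protein can go directly from it onto SP3 carboxylate magnetic beads. My ranking needs good capture from both blocked samples and total-thiol controls, and pH 6.0 gives that with or without N-ethylmaleimide. Titrating every homogenate upward would only add handling.

After shearing DNA and heating at 55 °C for half an hour, I'll put each milligram, in 500 µl, onto 5 mg of drained beads. I'll mix in 500 µl of absolute ethanol, pull the beads aside and give them five washes with 80% ethanol. Only then do I need alkaline buffer, namely 50 mM HEPES, pH 7.7, containing 10 µg each of trypsin and Lys-C. I'll pool the digest with a second elution.

I should budget for about 500 µg of peptides. That allows for washing, digestion and elution losses, so such a yield wouldn't indicate poor binding. After thiol enrichment and mildly alkaline TMT labeling, I'll calculate oxidized over total signal and nominate the five sites with the largest consistent age differences.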